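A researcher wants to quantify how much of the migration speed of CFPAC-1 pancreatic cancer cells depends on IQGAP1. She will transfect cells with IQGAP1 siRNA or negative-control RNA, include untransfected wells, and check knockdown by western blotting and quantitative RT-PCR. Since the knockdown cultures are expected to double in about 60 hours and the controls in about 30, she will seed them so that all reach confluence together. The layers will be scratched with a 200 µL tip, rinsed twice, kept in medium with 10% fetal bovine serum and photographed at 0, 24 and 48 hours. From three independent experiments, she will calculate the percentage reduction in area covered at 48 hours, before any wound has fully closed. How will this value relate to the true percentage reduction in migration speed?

A scratch fills through both cell movement and the addition of new cells, so the issue is how much division fits into the assay. Over 48 hours, a 30-hour doubling time gives about a threefold increase, whereas a 60-hour doubling time gives about 1.7-fold. Controls could thus add roughly two cells per starting cell, against 0.7 after knockdown. Seeding for simultaneous confluence equalises the starting density but leaves these rates unequal.

Contact inhibition will reduce both figures, but it would have to stop division almost entirely to remove the problem. That is unlikely for cancer cells in 10% serum beside newly opened space. Each edge advances at most a few hundred micrometres, and a dividing band of similar width could supply much of that area. Measuring before closure avoids a ceiling on coverage but does not separate growth from movement.

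The calculated value will most likely overestimate the true reduction in migration speed, and could show a substantial reduction even if speed were unchanged. The excess cannot be reliably subtracted using doubling times alone. She should arrest division in all groups with a non-toxic mitomycin C pretreatment, confirm the arrest and measure over roughly 8–16 hours, or track individual cells by time-lapse imaging.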